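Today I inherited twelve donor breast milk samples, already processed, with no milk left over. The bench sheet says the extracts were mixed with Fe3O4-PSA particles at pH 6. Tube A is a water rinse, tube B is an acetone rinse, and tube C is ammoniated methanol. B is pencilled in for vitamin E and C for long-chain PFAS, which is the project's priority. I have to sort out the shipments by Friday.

I must reserve tube B for the PFAS lab before anyone uses it up. The pencilled plan assumes that these particles hold PFAS until base arrives, as a weak anion-exchange cartridge does. But acetone alone can strip them in half a minute, so C probably has just the residue and could make an exposed donor look unexposed.

Vitamin E probably followed the acetone as well, so I cannot count on any separation. It gets a portion of B only if the PFAS lab can spare one. I will use polypropylene vials with no PTFE liners and keep A and C frozen.

The evidence is limited to one laboratory's particles, and I am inferring where things end up in this sequence. Before committing the donors' tubes, I will put blanks and control milk, both spiked and unspiked, through the same steps. Labelled standards go in after elution, or they would mask losses. For each tube I will calculate recovery as 100 × (found − unspiked) / added, adjusting for the aliquot.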